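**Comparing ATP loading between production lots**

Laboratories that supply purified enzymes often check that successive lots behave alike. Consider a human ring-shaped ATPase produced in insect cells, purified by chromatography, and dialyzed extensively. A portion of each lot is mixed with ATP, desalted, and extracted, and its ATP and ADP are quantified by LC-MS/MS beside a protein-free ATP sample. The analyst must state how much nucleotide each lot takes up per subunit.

Begin by establishing what each lot already contains. Nucleotide from the producing cells can remain with a protein through long dialysis, and sometimes even through 6 M urea. A protein-free sample is blind to this load, so differences in purification can masquerade as differences in uptake.

1. Extract an untreated portion of every lot.
2. Set up four incubations containing enzyme plus ATP (A), ATP only (B), enzyme only (C), and buffer only (D).
3. Desalt them identically, assay the recovered protein, and extract in 80% methanol with labeled internal standards.
4. Quantify against standards in a verified nucleotide-free matrix, injecting solvent blanks ahead of C and D.

For each nucleotide, divide the molar difference A − B by the moles of subunit recovered in A to obtain total occupancy. Divide C − D by the subunit recovered in C to obtain the baseline. Report both, together with their difference, the net gain.

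No general baseline value is established, so omit the correction only when measurement shows it to be negligible. A large baseline can conceal exchange, which is detected by supplying ATP labeled differently from the internal standards.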